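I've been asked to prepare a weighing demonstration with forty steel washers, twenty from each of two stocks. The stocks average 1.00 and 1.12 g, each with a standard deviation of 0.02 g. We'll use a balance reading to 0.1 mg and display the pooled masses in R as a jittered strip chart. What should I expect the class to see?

Balance resolution is no concern, being far finer than the spread. I do pause at judging the number of groups by eye, because default `vioplot` can turn two nearby groups into one bulge, even with enormous samples.

That probably happens because smoothing spreads observations across the gap, which requires a density estimate. My strip chart has none. Each washer sits at its measured mass, and the jitter only moves it sideways.

With means six standard deviations apart, I expect two clouds, mostly within 0.96 to 1.04 g and 1.08 to 1.16 g, with few points or none between. I'll plot them as planned.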